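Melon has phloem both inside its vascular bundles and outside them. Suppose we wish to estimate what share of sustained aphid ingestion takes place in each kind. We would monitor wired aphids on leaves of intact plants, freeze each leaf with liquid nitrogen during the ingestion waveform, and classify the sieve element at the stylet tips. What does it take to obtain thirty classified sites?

Each classification requires stylets left in the leaf, so expected sites equal freezes multiplied by the fraction retaining stylets and the fraction surviving dissection. Pour direction bears on the first fraction, which on melon is said to be lower when nitrogen hits the aphid than when it hits the opposite face. Even the better value is given as roughly one half to one third. Dividing thirty by these gives 60 to 90. Plan at least that many freezes, add a margin for dissection, and pour each onto the upper face with the aphid hanging beneath.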